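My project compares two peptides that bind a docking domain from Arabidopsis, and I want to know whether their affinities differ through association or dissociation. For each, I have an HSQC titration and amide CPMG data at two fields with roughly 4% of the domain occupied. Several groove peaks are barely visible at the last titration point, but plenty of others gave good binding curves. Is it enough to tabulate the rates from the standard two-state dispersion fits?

Those faint groove peaks call for a second fit. Unless incomplete saturation explains them, they suggest that the bound peptides sample several conformations, making the complexes relax quickly. Standard fitting assigns both states the same R2 and compensates with too little bound protein. Kd can come out around tenfold high despite accurate shifts, and the bias need not cancel between peptides. That magnitude rests on limited evidence, so compare each dispersion-derived Kd with its titration value.

For each peptide, lock the occupancy at pB = [S − √(S² − 4PL)]/(2P). Here P and L are total domain and peptide, and S is their sum plus the titration Kd. Run a two-field Bloch-McConnell fit with shared kex, residue-specific |Δω|, and independent free and bound R2 values for every residue and field. The groove residues should show high bound R2 values.

Tabulate koff = (1 − pB)kex and kon = koff/Kd under both treatments, varying Kd and concentrations within their errors. Attribute the difference to association or dissociation only if both treatments agree.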